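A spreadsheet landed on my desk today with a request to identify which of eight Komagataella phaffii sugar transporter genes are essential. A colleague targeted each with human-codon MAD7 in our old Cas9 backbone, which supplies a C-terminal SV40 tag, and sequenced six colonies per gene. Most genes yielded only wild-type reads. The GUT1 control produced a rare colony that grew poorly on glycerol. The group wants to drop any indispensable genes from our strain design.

Missing mutants tell me little when even dispensable GUT1 is rarely disrupted. If the true frequency were 5%, six colonies would all be unedited with probability 0.95^6, or about three times in four. I need a working editor before interpreting absences.

My first suspect is the inherited nuclear localization signal. For MAD7 in this host, exchanging SV40 for the native Set7 signal can raise disruption by an order of magnitude. I will attach each signal singly to the C terminus of several human-codon MAD7 genes, since the best choice depends on the pairing. With a common GUT1 guide, I will test 40–70 randomly picked transformants per plasmid on glycerol and log colony totals. I will hold off on yeast codon optimization, which can eliminate editing and make transformants scarce.

Set7 has not been broadly validated, so the best plasmid must also work at other dispensable loci. Then I will retarget each transporter with at least two guides and sequence ln(0.05)/ln(1−p) colonies, using a conservative frameshift frequency for p. Genes that still resist will remain unresolved until I try disrupting them with a rescuing copy present.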